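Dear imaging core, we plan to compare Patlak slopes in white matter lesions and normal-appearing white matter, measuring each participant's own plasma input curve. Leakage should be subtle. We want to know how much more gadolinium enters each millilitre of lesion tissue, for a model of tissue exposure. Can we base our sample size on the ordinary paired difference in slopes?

Differences in kidney clearance needn't worry you, since individual input curves account for them. Your regions may also offer different amounts of exchange surface, and more surface passes more material at the same permeability. That misleads people who read slopes as wall leakiness, and adjusting for plasma volume can hide a real increase where vessels are fewer and wider.

Your question, however, is entry per millilitre, which is what the unadjusted slope describes. Gadolinium counts equally whether it arrives through more wall or leakier wall.

So yes, use the paired difference, with no plasma volume covariate. Regional findings vary among labs, so check the expected difference and its standard deviation against local scans, and run the usual paired power calculation.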